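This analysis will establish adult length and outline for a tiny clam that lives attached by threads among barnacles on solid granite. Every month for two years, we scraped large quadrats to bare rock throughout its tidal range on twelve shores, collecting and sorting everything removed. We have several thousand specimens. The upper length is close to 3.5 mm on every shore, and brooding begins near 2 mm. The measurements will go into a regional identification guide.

We will treat the largest shells as full-grown. That reading is doubtful for burrowers taken with shallow or small samplers, which may leave bigger, differently shaped animals behind in the sediment. These clams live on solid rock, and their habitat was removed to its full depth across many sites and seasons, so large individuals had no refuge from collection.

We will measure length, height and width, plot proportions against length, and illustrate the largest intact shells. The guide will state, without further qualification, "Adults to about 3.5 mm, brooding from about 2 mm."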